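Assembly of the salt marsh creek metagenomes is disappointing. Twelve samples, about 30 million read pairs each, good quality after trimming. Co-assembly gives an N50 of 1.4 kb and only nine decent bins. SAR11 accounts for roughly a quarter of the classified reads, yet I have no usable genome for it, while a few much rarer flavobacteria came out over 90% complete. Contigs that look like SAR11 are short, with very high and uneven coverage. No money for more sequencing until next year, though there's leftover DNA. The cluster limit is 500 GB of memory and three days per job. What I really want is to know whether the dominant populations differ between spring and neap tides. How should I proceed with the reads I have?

Map your reads to reference genomes, because you can answer the tidal question without assembling SAR11. Its many coexisting strains almost certainly fragment the assembly, whereas the rarer, more uniform flavobacteria assemble well. More short reads would probably not help.

Combine your nine bins with public SAR11 isolate and single-cell genomes, including coastal and brackish lineages, plus references for other abundant taxa. Dereplicate at 95% identity, then map each sample competitively with Bowtie2. Use CoverM for abundance, starting with 95% read identity and requiring about half the genome to be covered. If SAR11 recruits poorly, relax to 90% and interpret at lineage level, or map to core genes from your own contigs.

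For changes within populations, use inStrain or anvi'o to compare allele frequencies in core genes with at least 20-fold coverage. Test spring against neap using PERMANOVA, respecting any pairing by tidal cycle, and check whether salinity or date explains the pattern. Samples from the same tide aren't independent replicates.

To recover more bins, assemble samples individually with metaSPAdes, which should fit your limits, and bin using coverage across all twelve. Subsampling to 5 to 20% of the reads occasionally improves dominant genomes, but give it only one attempt. Keep the leftover DNA at −80 °C for long reads next year.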